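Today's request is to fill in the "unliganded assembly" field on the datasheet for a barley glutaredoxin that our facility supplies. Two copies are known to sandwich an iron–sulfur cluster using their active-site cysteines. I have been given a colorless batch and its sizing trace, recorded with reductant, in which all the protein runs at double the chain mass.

I cannot enter "dimer" yet, because a colorless stray metal could occupy the shared site and survive reductant. I will strip an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and size it beside equally concentrated untreated material. I also need a folded mutant with alanine at the ligand position, and anaerobic cluster add-back without chelator, including glutathione for this protein. I will enter "monomer" if stripping splits the pair, cluster restores it, and the mutant never pairs. Surviving mutation and verified stripping would favor "dimer."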